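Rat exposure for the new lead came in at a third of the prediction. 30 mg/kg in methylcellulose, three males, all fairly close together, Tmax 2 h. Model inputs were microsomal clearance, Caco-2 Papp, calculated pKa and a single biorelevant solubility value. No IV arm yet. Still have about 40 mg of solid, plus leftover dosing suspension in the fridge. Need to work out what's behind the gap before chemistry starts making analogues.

Underpredicted clearance is my first suspect, with solubility-limited absorption close behind. I need an IV arm to separate them: about 1 mg/kg in three rats, costing only a few milligrams. Meanwhile, I'll check the suspension.

1. Microsomes miss much conjugation and all biliary and renal excretion. If IV clearance is high, I'll put it into the model and run rat hepatocytes with metabolite identification, plus plasma and microsomal binding.
2. My single solubility value may flatter the dosed solid. If clearance matches, I'll remeasure on this batch, check its form by powder diffraction and measure the pKa. If it's a base, I'll test for precipitation too.
3. The suspension may have been weak or coarse, which would affect all three rats alike. I'll resuspend it, assay it and look under the microscope, remembering that crystals can grow in the fridge. A bad result means milling and redosing.

If that leaves it unresolved, I'll dose an oral solution at 3 mg/kg. Better dose-normalised exposure points to solubility or dissolution, while no improvement sends me to efflux or gut metabolism. All this should fit within 20 mg, and I'll ask chemistry to wait for the IV result.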